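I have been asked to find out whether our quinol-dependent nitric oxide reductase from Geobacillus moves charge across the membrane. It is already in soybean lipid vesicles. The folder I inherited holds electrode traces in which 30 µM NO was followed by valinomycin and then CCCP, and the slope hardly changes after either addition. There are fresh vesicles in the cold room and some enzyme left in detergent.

Such traces arise when no charge moves, but also when valinomycin inhibits the enzyme enough to cancel the gain from uncoupling. Later CCCP cannot undo that. I will first test each ionophore, and both together, against solvent in detergent, where no gradient forms. If CCCP is harmless, I will run fresh vesicles with and without 10 µM CCCP alone. High NO can preferentially suppress the uncoupled rate, so I will follow both traces to exhaustion and divide uncoupled by coupled slope at one low concentration, around 7 µM.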